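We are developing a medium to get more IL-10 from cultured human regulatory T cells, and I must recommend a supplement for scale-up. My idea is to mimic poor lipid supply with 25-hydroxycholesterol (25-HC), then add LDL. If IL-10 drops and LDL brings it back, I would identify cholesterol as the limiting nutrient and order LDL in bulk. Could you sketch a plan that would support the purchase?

Your purchase rests on LDL feeding cells whose own pathway stays blocked. In human CD4+ T cells activated through CD3 and CD46, soluble cholesterol given with 25-HC restores SREBP-2 target transcripts as well as IL-10, lifting the block itself. For LDL in your cultures, assume neither that this happens nor that repression holds. You risk buying something that merely counteracts a compound absent from your production medium.

Divide each donor's cells among vehicle, 25-HC, LDL and both, starting with 2 µM 25-HC for 36 hours. Read IL-10 and, from the same wells, LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. Normalise to 18S and then vehicle.

Look hardest at the combined wells. Rescue with low transcripts probably reflects bypass. Rescue with recovered transcripts calls for testing the supplement's cholesterol-free vehicle, and whether LDL rescues a 5 µM atorvastatin block, before you claim a shortage.

Buy only a pilot quantity now, and make the bulk order conditional on LDL also raising IL-10 in your actual medium without 25-HC.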